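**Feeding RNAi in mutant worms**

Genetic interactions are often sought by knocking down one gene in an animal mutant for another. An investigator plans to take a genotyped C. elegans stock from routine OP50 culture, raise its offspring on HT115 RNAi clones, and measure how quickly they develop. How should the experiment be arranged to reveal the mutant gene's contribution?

Begin by timing mutant and wild type from egg to mid-L4 on both OP50 and the actual empty-vector plates. Food alone can expose mutations that genotyping misses: RB2355 is severely delayed on HT115, but not OP50, through a defect in the copper importer *chca-1* rather than its listed *lev-1* deletion. Use pure HT115, because 1% OP50 blunts that delay.

Without extra delay, proceed. Otherwise, test an independent null and genotyped outcrossed lines on HT115. If that null grows normally, work with it or with a normally growing outcrossed line that retains your allele.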